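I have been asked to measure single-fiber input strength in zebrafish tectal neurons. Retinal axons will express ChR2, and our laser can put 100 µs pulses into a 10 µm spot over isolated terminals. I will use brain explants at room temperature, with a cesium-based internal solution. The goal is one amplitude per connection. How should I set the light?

I would be driving the very compartment that releases transmitter. In that arrangement, a stimulus that only just works need not reproduce what an arriving spike does. At cerebellar mossy fiber terminals, threshold flashes can give late, jittery successes of about 40% of unitary size, probably because slow depolarization reduces calcium entry. If retinal terminals behave similarly, dimming the laser to isolate one would make the connection look too weak.

That is only a suspicion in fish, and even the existing reports conflict. I will test it by stepping energy upward at each terminal, with 80–100 trials per level, plotting failures, success amplitude, latency and jitter. Successes that grow and arrive earlier would support it. I will take amplitudes at the lowest energy on the plateau, and rely on the small spot for isolation, confirming that responses disappear when I shift it about one diameter.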